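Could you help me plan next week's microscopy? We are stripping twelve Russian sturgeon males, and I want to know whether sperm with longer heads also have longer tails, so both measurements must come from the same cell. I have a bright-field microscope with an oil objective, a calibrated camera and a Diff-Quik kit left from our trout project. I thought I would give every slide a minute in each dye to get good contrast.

Replace the Diff-Quik with Spermac before you collect any milt. Diff-Quik enlarges Russian sturgeon sperm heads even after fixation, and a minute per dye would give you badly swollen heads with only faint tails. Five-second dips spare the head but barely show the tail. Eosin alone is no way out, and treating all slides alike still leaves the heads too large.

1. Put each smear in Spermac fixative for 5 minutes.
2. Let it air-dry for 15 minutes at 37 °C.
3. Give it 1 minute each in A, B and C, with a tap-water wash after every solution.
4. Air-dry it and photograph at 1000×.
5. Measure about 30 cells per fish, assigning the acrosome to the head and the midpiece to the tail. List cells with an acrosomal filament separately, since they have reacted.

The recipe has had limited validation, so examine your first slides before continuing. Heads should be slender, around 8 µm by a little under 1.5 µm. Much wider heads suggest swelling, and tails well below 50 µm suggest unstained tips.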